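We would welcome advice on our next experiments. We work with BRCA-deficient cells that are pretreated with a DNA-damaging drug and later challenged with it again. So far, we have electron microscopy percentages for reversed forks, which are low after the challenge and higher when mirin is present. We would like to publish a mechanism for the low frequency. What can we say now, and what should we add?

At present, say only that the frequency responds to mirin. Pretreatment can promote repriming at the expense of reversal, and mirin acts on that pathway too, reducing visible gaps and possibly encouraging reversal. The last effect is unconfirmed, but it means rescue cannot establish degradation.

Two additions carry most of the weight. One is a fiber degradation assay under your exact treatments, with and without mirin, using challenge alone as the positive control. The other is microscopy without mirin on isogenic proficient cells alongside your deficient cells, comparing challenge alone with pretreatment plus challenge. Where forks are protected, a decline reflects formation. Expect it to be small, and replicate accordingly.

Also tally daughter-arm gaps away from the junction, and verify them with S1-treated fibers.

Claim degradation if pretreated cells have shortened tracts that mirin rescues. Claim suppressed formation if tracts hold their length, gaps accumulate and proficient cells reverse fewer forks, noting that short resection would escape detection. In that case, deplete PRIMPOL in pretreated deficient cells and check that degradation reappears.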